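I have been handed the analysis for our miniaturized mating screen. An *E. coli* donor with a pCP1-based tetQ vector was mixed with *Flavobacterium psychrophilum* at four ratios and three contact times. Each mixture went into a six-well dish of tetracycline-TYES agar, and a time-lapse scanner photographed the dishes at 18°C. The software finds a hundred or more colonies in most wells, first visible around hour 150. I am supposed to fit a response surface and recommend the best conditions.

Before fitting anything, I need to know what a well looks like without transfer, and every well here received plasmid. Hour 150 is just past six days. By days 6–7, this species can form hundreds of colonies on tetracycline-TYES even when the donor carries no plasmid. The scanner would count those too, so my surface could describe nothing but background. Tighter donor counterselection would leave them untouched, since they are recipients.

I will fix the selection first. I want the tetQ coding sequence exchanged for aac(6′)-aph(2″), under the same expression signals, with 10 µg/mL gentamicin in the wells. Each condition gets a twin using the plasmid-free donor, with equal cell numbers and the same agar. Real transconjugants should show at roughly 72–96 hours while the twins stay empty. That expectation comes from one strain on one medium, so the twins also test it in our format.

After restreaking and plasmid extraction, I will fit confirmed transconjugants per viable recipient plated. For now, my report says that these images establish neither transfer nor its absence.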